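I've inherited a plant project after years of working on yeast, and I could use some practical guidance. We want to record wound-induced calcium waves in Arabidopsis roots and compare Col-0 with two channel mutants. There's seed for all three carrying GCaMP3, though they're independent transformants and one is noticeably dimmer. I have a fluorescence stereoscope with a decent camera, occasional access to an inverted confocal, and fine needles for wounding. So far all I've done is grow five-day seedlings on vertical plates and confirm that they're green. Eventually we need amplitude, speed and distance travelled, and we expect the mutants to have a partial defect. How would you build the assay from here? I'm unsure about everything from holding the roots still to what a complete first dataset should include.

I'd use the stereoscope, whose wide field suits speed and distance, and get Col-0 reproducible first.

- Image seedlings at five to seven days on their growth plates (half-strength MS, 1% agar). Lay them flat and rest them, covered, for 30 minutes, since handling triggers calcium signals. If roots slide, anchor them with cooled 1% low-melting agarose.
- Puncture at a fixed position, say 1 mm behind the tip, ideally using a micromanipulator. If punctures vary, cut right through.
- Record at two frames per second for one minute before wounding and five afterwards, with fixed, unsaturated exposure.
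- In Fiji, subtract background and measure ΔF/F every 100 µm. Get speed from distance against half-rise time, and range from the furthest point exceeding three baseline standard deviations.

The dim line is your main trap, because poorer signal can mimic a partial defect, particularly in distance. Reanalyse all lines using the noisiest line's threshold. Start crossing both mutants to your Col-0 reporter now, so you can compare siblings sharing one insertion. Several independent lines per genotype are the fallback.

For a first dataset, aim for 15 to 20 roots per genotype across three sowings, interleaved and blinded, with one wound each. Include unwounded reporters for drift and wounded nontransgenic roots for autofluorescence. Save the confocal for identifying which cell layers respond.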